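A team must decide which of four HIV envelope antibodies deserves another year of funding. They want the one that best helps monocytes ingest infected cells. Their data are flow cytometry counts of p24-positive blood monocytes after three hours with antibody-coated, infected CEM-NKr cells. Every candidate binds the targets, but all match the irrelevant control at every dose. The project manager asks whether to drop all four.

Whole-cell uptake requires recognition followed by enclosure, so roughly:

Specific signal ∝ P(antibody-mediated attachment) × P(enclosure, given attachment).

CEM-NKr cells are larger than monocytes, which probably pushes the second factor toward zero. Good and poor antibodies then score alike, so these data cannot justify dropping any.

Restore that factor by repeating with smaller, primary CD4+ T cells, for which 10–40% infection suffices. Rank candidates by the percentage of p24-positive monocytes minus the matched irrelevant control. Because laboratories report mixed results with the line, check this explanation by running both targets together.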